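When you lock part of a model at the wrong value, the error resurfaces in the parts you left adjustable. Consider counting viral lineages in sewage. You give each lineage one reference set of mutations, but real genomes carry others too. Unable to edit the references, the program edits the proportions, crediting one relative with another's reads. Deeper sequencing only makes the wrong answer more precise.

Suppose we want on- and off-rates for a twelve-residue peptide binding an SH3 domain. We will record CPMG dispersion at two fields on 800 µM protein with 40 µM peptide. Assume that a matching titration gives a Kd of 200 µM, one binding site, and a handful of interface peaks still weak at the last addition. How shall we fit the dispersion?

We have to describe a state that we hardly see. It is tempting to lend it the free protein's R2, since the peptide adds so little mass. That borrowed value would be our reference genome, additional relaxation our unlisted mutations, and the bound population our lineage share. The analogy cannot give the direction, but in this experiment the population comes out low, and binding looks too weak.

Even a short peptide of modest affinity can hop between bound conformations, raising R2 enough for an equal-R2 fit to overshoot Kd tenfold while getting the shifts right. Our weak peaks point that way, provided leftover free-bound broadening cannot account for them. So use the titration Kd in the binding quadratic, which gives 4% bound, and hold that fixed. Fit both fields with the Bloch-McConnell equations, floating each state's R2. Multiply the shared kex by 0.96 for the off-rate, and divide that by 200 µM for the on-rate.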